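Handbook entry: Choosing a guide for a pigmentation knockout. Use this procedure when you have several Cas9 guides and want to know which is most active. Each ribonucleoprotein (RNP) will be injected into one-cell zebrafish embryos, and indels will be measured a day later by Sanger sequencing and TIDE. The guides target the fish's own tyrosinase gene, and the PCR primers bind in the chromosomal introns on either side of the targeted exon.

Whole-embryo lysate underreports editing when the target is on an injected plasmid, according to hands-on experience, and that assay calls for isolated nuclei. Here the target is chromosomal. No injected copies of it exist in the cytoplasm, in the yolk or outside the cells, so crude lysate is the right material.

1. Inject 1.5 fmol of RNP per embryo. This is the dose for ranking guides on genomic targets, and keeping it constant makes the guides comparable.
2. Raise the embryos for 24 hours at 28°C, which gives time for cutting and repair.
3. Pool 20 embryos per guide to average out differences between injections. Collect uninjected siblings too, because TIDE needs an unedited reference trace.
4. Lyse the embryos whole with proteinase K at 55°C to release their DNA. Heat to 95°C for 10 minutes so that the protease cannot damage the polymerase.
5. Amplify about 600 bp around the cut, sequence it and run TIDE. The result reflects editing of the gene itself, so choose the guide with the highest indel frequency.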